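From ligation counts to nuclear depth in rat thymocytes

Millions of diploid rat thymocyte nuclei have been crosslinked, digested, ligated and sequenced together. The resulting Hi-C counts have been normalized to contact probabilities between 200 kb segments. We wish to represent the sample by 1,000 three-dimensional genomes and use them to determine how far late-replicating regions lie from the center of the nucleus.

Begin with one nucleus, in which two segments either touch or do not. Pooling nuclei turns this into a probability pᵢⱼ. To reproduce it with S structures, we must impose the contact in about S × pᵢⱼ of them.

A segment meets its neighbors along the chromosome in many cells. Its partners on other chromosomes vary from cell to cell among more than ten thousand candidates, so nearly every such probability is small. If we impose a cutoff c, the expected number of interchromosomal contacts that segment i loses across the population is approximately

Lᵢ(c) = S × Σ pᵢⱼ,

summed over partners j on other chromosomes with pᵢⱼ < c.

The terms are tiny, but the sum is large. As a matter of arithmetic, 200 partners at 0.004 supply as many contacts as one at 0.8. Such contacts tie territories to one another, so treating them as noise misplaces chromosomes and weakens compartment segregation. A cutoff of 0.008 would erase all 200.

The population can represent probabilities down to roughly 1/S. With S = 1,000, take c ≈ 0.002 between chromosomes, or two occurrences, and choose the cutoff within chromosomes separately.

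Admit contacts in tiers of decreasing probability. Assignments depend on coordinates and coordinates on assignments, so update them alternately until each tier converges. Contacts counted in L never enter the violation score, which therefore cannot justify an early finish. Instead, compare radial profiles and segregation across late tiers and independent runs. Excess variation between tiers signals continued dependence on c.

This argument ignores spurious ligations and does not prove 0.002 optimal. Verify positions with unfitted DamID, TSA-seq or microscopy. Add lamin DamID and FISH restraints if interchromosomal capture is poor, and consider DamID for flat nuclei. For a different S, resolution or algorithm, simulate a map from a known population, reconstruct it in triplicate at several cutoffs, and select one that restores its radial profiles.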